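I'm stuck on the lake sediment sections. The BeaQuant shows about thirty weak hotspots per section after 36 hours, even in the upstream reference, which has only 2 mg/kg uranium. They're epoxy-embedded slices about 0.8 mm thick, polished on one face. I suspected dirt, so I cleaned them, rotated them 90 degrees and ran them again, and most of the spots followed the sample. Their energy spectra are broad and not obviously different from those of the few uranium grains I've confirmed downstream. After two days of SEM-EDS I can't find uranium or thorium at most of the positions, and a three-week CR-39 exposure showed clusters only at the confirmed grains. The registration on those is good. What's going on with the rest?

My best bet is small electrical discharges at air pockets in the polished face. In slices thicker than about 100 µm, bubbles and pits can give weak false spots, probably by building up charge. They would rotate with the sample while leaving no CR-39 tracks, and spectra can't reliably tell them from grains.

The other good candidate is beta emission from buried uranium or thorium minerals, or coarse potassium feldspar. Betas escape from hundreds of micrometres down, beyond the reach of EDS, and CR-39 ignores them. This becomes likelier if you aren't using alpha-only settings.

First, export each spot's event times for the whole 36 hours, plot them in about 25 equal bins and compare with your confirmed grains. Real grains are steady within counting noise, air pockets tend to rise for several hours and then level off, and dust or electronic discharges tend to fade. Merge sparse bins, and treat a flat plot with few counts as inconclusive. Recheck your SEM images too, since a rising signal over a void strongly suggests an artifact.

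Then polish one section below 100 µm, ideally to 30 µm, and rerun it. This reduces both causes, though it also removes some real grains.

If the slices must stay thick, try filling the pores, repolishing and adding about 20 nm of fresh carbon, connected to the holder with copper tape. Check continuity, since an unconnected coating can still charge. If steady spots remain, expose a phosphor screen through about 100 µm of plastic, which stops alphas but passes most betas. Matching spots would confirm real emitters, though weak ones may take weeks.

Meanwhile, count only the grains confirmed by CR-39.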